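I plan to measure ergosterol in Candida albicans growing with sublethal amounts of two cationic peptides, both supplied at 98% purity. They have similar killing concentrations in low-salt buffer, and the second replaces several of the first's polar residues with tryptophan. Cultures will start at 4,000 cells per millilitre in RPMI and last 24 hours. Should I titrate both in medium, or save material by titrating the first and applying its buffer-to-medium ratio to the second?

At that purity, unequal contamination is a minor concern. The shortcut, though, assumes that matching in one test means matching in another. A ratio learned from one class builds in its weaknesses and projects them onto the next. Membrane-helix predictors illustrate the risk: similar general scores can conceal very different performance within one protein family, for reasons still unknown.

Buffer killing is your general score, and it says nothing about salt tolerance. The first peptide's ratio will probably overdose the second, leaving too few cells for sterol extraction.

Titrate both. The evidence is slim, but a less hydrophobic peptide can shift about thirtyfold between these assays while its tryptophan-rich analogue doesn't shift at all. Use twofold dilutions spanning 0.4 to 100 μM, matching your medium, density and duration. Start each at a quarter to a half of its own 90% inhibitory concentration, adjusting for enough biomass. The second peptide's dose may well fall beneath its buffer killing concentration.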